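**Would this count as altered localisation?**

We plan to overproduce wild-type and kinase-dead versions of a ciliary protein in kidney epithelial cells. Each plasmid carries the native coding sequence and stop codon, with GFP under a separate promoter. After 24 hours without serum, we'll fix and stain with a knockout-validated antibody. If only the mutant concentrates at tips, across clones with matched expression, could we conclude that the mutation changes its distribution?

**Best answer**

An abundant mutant collecting in a tiny compartment, with GFP around, resembles a known trap. An attached label can alter a protein's contacts, sometimes only in combination with a mutation. A weakened Tetrahymena kinase, for instance, gathers at ciliary tips when fused to GFP but not mCherry, possibly because GFP sticks to itself when concentrated.

That requires the label to be joined to the protein. Your GFP is made separately, and the antibody arrives after fixation, so neither can tether the kinase in living cells.

So yes, at this expression level the mutation would be changing its distribution. You have no tag to swap. Compare background-subtracted tip-to-shaft ratios against the variation between clones, then investigate whether delivery, retention or retrieval has changed.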